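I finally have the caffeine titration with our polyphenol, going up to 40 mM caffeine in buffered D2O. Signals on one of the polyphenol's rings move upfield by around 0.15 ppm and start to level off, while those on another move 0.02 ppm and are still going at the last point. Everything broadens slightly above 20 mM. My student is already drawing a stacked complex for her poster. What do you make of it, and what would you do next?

Stacking on the first ring is the best bet, since an upfield shift that levels off fits caffeine's known behaviour. Shifts alone don't establish geometry, though, so she should label the drawing as a proposed model.

The 0.02 ppm drift could be weak secondary contact or a moving reference. A shift that small and still moving can't give a reliable Kd of its own. Caffeine also self-associates substantially at these concentrations, so the broadening probably reflects mixed aggregates.

I would work in this order:

1. Check the reference linewidth in your existing spectra. If it broadens too, suspect shimming or viscosity. Otherwise, aggregation or exchange is likelier. Look for haze in the tube.
2. Run caffeine alone over the same range to measure its self-association. Use a reference in a capillary, since caffeine can shift DSS and TSP, and check the pH of your final titration sample.
3. Fit the first ring's protons separately as a check, then together, including that self-association. Report the shared Kd with the per-proton spread. If large, saturating shifts disagree beyond error, give each its own apparent Kd, since more than one caffeine may be binding. Refit without the points above 20 mM, and report only an apparent Kd if it changes much.
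4. Record a ROESY at 10 to 15 mM caffeine with about 300 ms mixing. Cross-peaks mainly to the first ring would support her drawing, although their absence wouldn't exclude weak binding.

If the fit stays unstable, repeat with about 0.2 mM polyphenol and more points below 20 mM. If the poster is due soon, prioritise the ROESY.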